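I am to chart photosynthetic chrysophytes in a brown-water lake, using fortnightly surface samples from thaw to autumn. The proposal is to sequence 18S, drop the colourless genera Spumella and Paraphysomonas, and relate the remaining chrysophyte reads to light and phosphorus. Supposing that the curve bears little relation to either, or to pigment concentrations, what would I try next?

More sequencing is tempting, but first I notice that "photosynthetic" here just means "not on my exclusion list". Such rules are drawn up from the few things somebody has examined, and elsewhere they admit things nobody looked at. Mouse geneticists meet this with a gene-deleting tool that seems confined to brown fat when the obvious organs are tested, but also acts in a few cells of a small brain structure.

My unexamined corner would be colourless flagellates filed under pigmented names. They would inflate the curve, perhaps following their bacterial food, and I might decide that the algae are indifferent to light. There is a precedent, though a thin one: removing the known heterotrophs CRY1 and Goniomonas from cryptophyte reads apparently leaves many aplastidic cells hidden within photosynthetic genera. For chrysophytes this is only my suspicion, and cells can settle it.

So I won't trust a longer exclusion list to deliver phototrophs. I'll preserve water with every DNA sample, label chrysophytes with a probe whose specificity I have checked, and score each for chloroplast fluorescence, confirming that a pigmented culture still glows after processing. Plastid-bearing cells per millilitre will be my curve, with colourless cells and reads plotted separately.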